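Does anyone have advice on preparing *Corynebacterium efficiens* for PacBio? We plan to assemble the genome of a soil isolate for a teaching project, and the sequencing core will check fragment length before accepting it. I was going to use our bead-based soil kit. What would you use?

Beads risk shearing the DNA. Start with Zymolyase, even though corynebacteria lack yeast glucan. This recipe gives single-scaffold DNA from *C. glutamicum* BRC-JBEI 1.1.2, though your species needs a trial run.

Resuspend cells from 25 ml of saturated LB culture in 2 ml containing 30 units Zymolyase 100T, 2% each of SDS (w/v), Triton X-100 and Tween-80 (v/v), 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Incubate for 30 minutes at 50°C, then 3 hours at 37°C. Phenol-chloroform extract, precipitate with isopropanol, and submit if yield and length pass.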